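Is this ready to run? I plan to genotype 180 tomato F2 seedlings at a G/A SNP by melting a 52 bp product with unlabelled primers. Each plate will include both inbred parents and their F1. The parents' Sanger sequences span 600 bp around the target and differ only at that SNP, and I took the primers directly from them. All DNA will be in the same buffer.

**Best answer:** You are judging a two-allele mixture after copying it, so ask whether either member could be recovered less well and appear scarce. That happens in mixed malaria infections, where a tissue probe that misses some of one species exaggerates the other.

In melting assays, a variant under a primer, even at its 5' end, can shift heterozygotes toward the perfectly matched homozygote, probably by holding back the other allele. But that requires the chromosomes to differ at a primer site. Yours all descend from two parents that match both primers throughout.

Run it as planned, and call the three genotypes against your parental and F1 curves.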